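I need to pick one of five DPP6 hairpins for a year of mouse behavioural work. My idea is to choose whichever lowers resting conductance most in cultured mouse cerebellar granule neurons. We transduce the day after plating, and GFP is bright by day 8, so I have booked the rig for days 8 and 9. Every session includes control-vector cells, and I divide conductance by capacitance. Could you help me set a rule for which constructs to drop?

Most people would rank the hairpins as soon as GFP is bright, but that could make you discard a working construct. At days 8–10 these neurons are still changing electrically. They settle at about two weeks, when DPP6 knockdown changes conductance much more. Neither same-day controls nor dividing by capacitance recovers an effect that has not developed.

1. Move your booking to days 14–18 from plating. Plan feeding and spare coverslips accordingly, and get extra cells from extra preparations.

2. Confirm that controls fire strongly and repetitively without sodium channel blockers, and that resting potential and input resistance have stopped trending across days. If your protocol is untested, pilot control and knockdown cells around days 10, 14 and 18, then fix the window.

3. Interleave all six groups. Measure G = ΔI/ΔV with small steps near rest, along with capacitance, resting potential and threshold current.

4. Keep hairpins that depolarise cells, raise input resistance and lower threshold current without altering capacitance. Good ones may tie near a conductance floor, so estimate that floor from your cells and do not force a ranking there.

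5. Choose among the finalists on specificity. The control-minus-knockdown current should rectify outwardly and reverse near the potassium equilibrium potential. Resting conductance should lose its sensitivity to pH 6.0, zinc or muscarine, consistent with losing a TASK-3-like current. Score acid block by conductance, since acid also blocks sodium channels and distorts firing threshold. Finally, require rescue by hairpin-resistant DPP6.

The evidence on timing is qualitative and comes from one laboratory. It leaves open how large the early shortfall is, whether rankings change with age, and whether maturation or longer hairpin exposure is responsible. The pilot will show how much waiting matters in your cultures.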